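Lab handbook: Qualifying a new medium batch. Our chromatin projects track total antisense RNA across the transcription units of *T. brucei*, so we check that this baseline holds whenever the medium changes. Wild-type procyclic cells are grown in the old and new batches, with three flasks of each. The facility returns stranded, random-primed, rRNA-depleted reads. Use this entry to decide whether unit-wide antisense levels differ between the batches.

Most people would simply compare the depleted libraries already in hand, and here that is correct.

1. Confirm the life stage. In bloodstream cells, losing base J creates local antisense peaks that show in poly(A) libraries but barely register above depletion's much higher background, so termination work there calls for both preparations. Procyclic cells have no J to lose, and depletion suits the broad baseline we are checking. Proceed with the existing reads.
2. Count each strand in 5 kb windows with 1 kb steps, because pooling positions steadies low counts. Use each unit's direction to identify antisense.
3. Scale to reads per million mapped reads, because scaling to antisense itself would hide a general shift.
4. Divide the new batch by the old and plot across units. Inspect sense coverage too, since a change there could signal altered growth.
5. Accept the batch if the difference lies within ordinary variation between flasks. Record that the result concerns rRNA-depleted RNA, so that later users know what was measured.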